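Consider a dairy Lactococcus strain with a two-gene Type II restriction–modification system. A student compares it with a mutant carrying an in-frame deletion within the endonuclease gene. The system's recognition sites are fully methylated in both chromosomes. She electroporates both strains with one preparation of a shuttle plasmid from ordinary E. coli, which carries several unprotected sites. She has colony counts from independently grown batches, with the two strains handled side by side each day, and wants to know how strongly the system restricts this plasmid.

A mutant-to-parent comparison can mislead when the mutation removes the methyltransferase as well. Loss of methylation may derepress a nuclease that attacks methylated incoming DNA, so that the mutant gains one barrier as it loses another. Here the deletion is confined to the endonuclease and the chromosome keeps its methylation. That cause is absent, and the ordinary ratio is the right estimate.

1. Convert each count to transformants per microgram. Divide the colonies by the micrograms of DNA added and by the fraction of the recovery culture plated, allowing for dilution. Use plates with well-separated colonies, and confirm that cells given no DNA did not grow on the selective medium.

2. Average replicate plates from the same transformation. The independent replicates are the separately grown batches of cells. If a transformation gave no colonies, record a detection limit and repeat it with more of the culture plated, because zero has no logarithm.

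3. For each day, calculate d = log10(mutant efficiency) − log10(parent efficiency). Logarithms are appropriate because efficiencies tend to vary by multiplicative factors, and pairing removes variation shared on a given day.

4. Find the mean, m, and the standard deviation, s, of the n daily differences. Fold restriction is 10^m.

5. Calculate the 95% confidence limits as 10^(m − t × s/√n) and 10^(m + t × s/√n), where t is the two-sided Student's critical value with n − 1 degrees of freedom.

6. Report the estimate and interval together with the plasmid and its source. An interval well above one demonstrates restriction. A narrow interval around one shows that the system restricts this plasmid little, whereas a wide interval spanning one calls for more replication.

The student can therefore answer her question with the two strains she has. Her conclusion applies to this plasmid under these growth conditions.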